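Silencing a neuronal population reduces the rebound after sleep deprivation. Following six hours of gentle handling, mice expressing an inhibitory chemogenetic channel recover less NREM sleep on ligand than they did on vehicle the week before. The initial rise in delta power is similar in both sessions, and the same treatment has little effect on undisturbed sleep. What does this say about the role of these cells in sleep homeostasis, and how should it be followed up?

The best reading is that these cells help turn sleep pressure into extra sleep. The similar initial delta rise suggests that pressure accumulates normally, and the preserved baseline suggests they matter most when demand is high. That remains provisional, because ligand always came second, and a second deprivation may differ in stress or effectiveness.

I'd follow it up in this order.

1. Repeat with counterbalanced order and channel-free controls, which tests both session effects and the ligand itself. Start with roughly eight to twelve mice per group, refining that from your paired variance. Deprive from lights-on, keep handlers blind, and leave a week between sessions, or at least two with ivermectin.

2. Meanwhile, score the deprivations you already have. If mice stole more sleep the second time, they had less to recover. Count interventions in future sessions, and switch to novel objects if handling seems stressful.

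3. Follow recovery for 24 to 48 hours against each mouse's time-matched baseline, including cumulative NREM time and delta energy. Less sleep with equal delta energy suggests compensation through depth, while persistently high delta with later catch-up suggests delayed recovery. A deficit that is never repaid is stronger evidence of impaired homeostasis. Fewer bouts would point to initiation, and shorter ones to maintenance.

4. Silence during deprivation and recovery separately. An effect during recovery alone would support a role in expressing the rebound. If your ligand is too slow or long-lasting, use optogenetic inhibition.

5. Record the cells with photometry, or use Fos as a cheaper first look. Activity that builds during waking fits tracking of sleep need, whereas activity concentrated in recovery sleep fits an output role.

Measure body temperature too, since a shift can alter both sleep and the EEG. Also normalise delta to a drug-free baseline, such as NREM in the last four hours of the light phase, because normalising within each session can erase a real difference.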